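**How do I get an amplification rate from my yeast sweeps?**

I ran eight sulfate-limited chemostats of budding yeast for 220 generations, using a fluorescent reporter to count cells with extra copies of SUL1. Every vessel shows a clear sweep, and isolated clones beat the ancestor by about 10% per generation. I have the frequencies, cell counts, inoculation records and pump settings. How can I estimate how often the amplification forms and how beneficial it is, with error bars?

**Best answer**

Most people would fit a Wright–Fisher model with a matched effective population size. With an advantage like yours, expect the right selection coefficient, s, but a formation rate three to five times too high, with a credible region that misses the truth. That model leaves out overlapping generations, nutrient-dependent growth and start-up, and the rate absorbs the resulting timing error. Your curves would still fit, and s would still agree with your competitions.

Fit the vessel itself instead.

1. Simulate the ancestor, amplified cells and other beneficial mutants. Each grows at gᵢ = rᵢS/(S + k), with dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here x is cell density, r is maximum growth rate, S and S₀ are vessel and feed sulfate, k is the half-saturation constant, D is dilution rate and Y is yield. Use s = ln(2) × (r_variant/r_ancestor − 1).

2. Starting at inoculation, draw Poisson numbers of divisions, washouts and mutations in short steps. Count generations, each lasting ln(2)/D, from the same moment you did at the bench.

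3. Draw rates and s values from broad log-uniform priors, run 10,000–100,000 simulations, and train a neural posterior estimator, preferably a spline flow. Retrain on independent simulations to check stability.

4. Fit each vessel separately, keeping only the initial sweep if late reversals spoil the early fit. Vary the competing mutants' assumed rate and benefit.

5. If you want to use Wright–Fisher, first fit both models to chemostat simulations with known parameters near yours. Record interval coverage and the ratio of estimated to true rate.

6. Report the chemostat estimate, or the Wright–Fisher rate divided by that ratio. Failing both, divide the estimate by four, its lower limit by five and its upper limit by three, and label the correction approximate.

Those divisors rest on thin evidence, so step 5 is worth doing. Even the chemostat rate is model-dependent and lacks direct confirmation.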